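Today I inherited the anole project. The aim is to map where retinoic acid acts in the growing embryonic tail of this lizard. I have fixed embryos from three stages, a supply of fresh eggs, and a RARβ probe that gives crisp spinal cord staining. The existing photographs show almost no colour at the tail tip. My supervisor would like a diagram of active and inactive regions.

I should compare several targets and keep those whose tail staining falls when I block signalling. Spinal cord staining establishes that our probe works, but leaves its sensitivity at the tip unknown. In the late chick tailbud, RARβ stays faint despite active signalling, while Crabp2 reveals it. Their response elements differ, DR5 for RARβ and DR1/DR2 for Crabp2, although that explanation is unproven.

I will make an anole Crabp2 probe, checking that the template is not Crabp1. Staining siblings for Raldh2 and Cyp26a will locate likely sources and sinks.

The deciding experiment is to culture matched tail tips with vehicle or RAR and RXR antagonists and develop their stains together. The chick conditions, 5 µM for 24 hours, are only my starting point. Blocking synthesis with disulfiram provides a second check. Induction by added retinoic acid would not show what drives normal expression.

I cannot assume that lizards follow the chick pattern. If neither target passes at the tip, my diagram will mark that region as unresolved.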